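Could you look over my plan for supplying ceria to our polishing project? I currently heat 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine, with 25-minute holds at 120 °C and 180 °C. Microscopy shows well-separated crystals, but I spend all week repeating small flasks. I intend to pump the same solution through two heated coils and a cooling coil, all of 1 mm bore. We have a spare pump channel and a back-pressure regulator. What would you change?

Use the spare channel for water and leave the regulator off. Your solution alone will block the hot coils. Join it at 2 mL/min with water at 1.5 mL/min in a room-temperature tee, and allow boiling downstream. The vapour apparently keeps the reacting droplets moving, so suppressing it could cost you that protection. Fasten the outlet in a vented bottle behind a hood shield.

You can expect around twentyfold higher output and uniform crystals of familiar shape. They will probably be about double the diameter, so check that this suits your polishing work.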